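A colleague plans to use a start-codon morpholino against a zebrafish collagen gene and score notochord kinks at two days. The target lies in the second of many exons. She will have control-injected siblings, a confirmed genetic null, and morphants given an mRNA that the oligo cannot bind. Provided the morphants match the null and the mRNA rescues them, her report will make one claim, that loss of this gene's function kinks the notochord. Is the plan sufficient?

The usual approach is to read a start-codon morphant as the result of blocked translation, and its flaw is that the oligo may disrupt splicing. In zebrafish, binding within an internal exon can cause that exon to be skipped even when the target covers the start codon. A junction-spanning target can also cause intron retention, although the evidence for that is narrow and comes from Xenopus.

When a conclusion depends on the mechanism, one therefore maps the target onto the genome and runs controlled RT-PCR for skipping and retention, sequences any enriched product, and measures the loss of normal message. Her target is in an internal exon, so skipping is a real possibility.

However, she will claim only loss of gene function. That claim holds whether the protein is missing because ribosomes were obstructed or because the message lost an exon. The null shows independently what losing the gene does, and the rescue ties the morphant defect to that gene. Learning which step was blocked would leave her conclusion unchanged.

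She can work in the ordinary way.

1. Inject morpholino and control oligo into siblings, so that clutch differences do not confuse the comparison.
2. Genotype the mutants and match all groups by stage.
3. Give the resistant mRNA with the same morpholino dose used for phenotyping, so that any improvement reflects the added message.
4. Score the notochords by the same criteria throughout, and require both agreement with the null and rescue.
5. Describe the treatment as a knockdown and state where the oligo binds, without asserting how it lowers the protein.

I would approve the plan as written. She should go ahead without adding a splicing assay.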